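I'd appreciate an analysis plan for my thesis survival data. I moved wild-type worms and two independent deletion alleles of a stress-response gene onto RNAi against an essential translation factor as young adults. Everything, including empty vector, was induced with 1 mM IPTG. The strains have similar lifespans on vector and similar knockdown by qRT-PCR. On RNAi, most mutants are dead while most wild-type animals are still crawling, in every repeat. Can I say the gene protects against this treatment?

Curves like these arise when knockdown causes damage that normal animals can partly buffer and mutants cannot. With much harsher depletion of an essential protein, that buffering can become useless, and every strain dies early on the same schedule. Such an outcome would call for reducing IPTG before interpreting anything.

Your wild type clearly outlasts both mutants, so the treatment has left the difference visible. Stay with 1 mM and analyze what you have.

First, draw Kaplan–Meier curves for each repeat, censoring lost animals by your usual rules. Second, test each allele against wild type on RNAi with a log-rank test, allowing for the two comparisons. Third, express each strain's cost as (vector mean − RNAi mean) / vector mean, and report it with its uncertainty across repeats. Finally, show the vector curves and transcript data, which argue against general frailty and unequal silencing.

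If the statistics bear out the pattern for both alleles, you can conclude that the gene helps worms tolerate this knockdown. State the induction conditions, since the size of the effect may depend on them.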